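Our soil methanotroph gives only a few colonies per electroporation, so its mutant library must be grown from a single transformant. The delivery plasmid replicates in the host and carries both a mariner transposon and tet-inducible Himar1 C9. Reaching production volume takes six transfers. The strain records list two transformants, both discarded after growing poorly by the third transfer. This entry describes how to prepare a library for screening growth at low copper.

1. Rebuild the donor with Himar1 E137K, retaining glutamine 131. C9 (Q131R plus E137K) is more active, but leaky expression may destroy the plasmid or disrupt essential genes. Inducing extra cells compensates for lower activity only if the strain survives.
2. Add a theophylline riboswitch to the tet control, because low background matters more than peak expression.
3. Complete at least six selective transfers beside empty-vector, transposon-only and transposase-only controls. The support for E137K comes from Chlamydia, and the cause of C9 failure is inferred, so stability needs checking here.
4. If only the complete donor declines, weaken translation or use Q131R-only or wild-type enzyme. Keep the most active version that lasts.
5. Test the inducers singly and together, since theophylline may add nothing.
6. Expand, induce and sequence, including an uninduced sample. Count unique chromosomal junctions, because plasmid reads can dominate. Compare independent transformants to distinguish hotspots from pre-existing clones.
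7. Pool separate inductions until site counts plateau at adequate depth, since shallow sequencing cannot establish saturation.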